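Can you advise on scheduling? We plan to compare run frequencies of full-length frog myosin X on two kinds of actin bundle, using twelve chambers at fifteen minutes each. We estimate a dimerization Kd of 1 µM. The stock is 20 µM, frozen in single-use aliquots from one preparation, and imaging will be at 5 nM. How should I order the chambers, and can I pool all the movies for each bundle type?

Repeated freezing and thawing would be the usual worry, but single-use aliquots remove it. What your timetable omits is when the protein crosses from far above its Kd to far below. That step starts a clock: complexes decay towards a new balance, so samples of identical concentration can differ simply by age.

Your motor would slide from about 85% dimeric towards 1%. With one working dilution for all three hours, later chambers could give fewer runs, making whichever bundle came last look like a poor track.

For the myosin X already characterised, dilution immediately before loading gives enough active native dimers without cargo or forced pairing, despite weak affinity and autoinhibition. Slow separation is probably responsible. For your frog protein this is only a suspicion, so begin with a pilot. Follow runs per actin length per minute in unbleached fields after a fresh dilution, and compare a sample left diluted beforehand, which should give fewer if dimers carry over.

If the pilot shows a usable window, alternate the bundle types and give each of the twelve chambers its own dilution from 20 µM, made once that chamber is ready. Record over the same interval after mixing, combine only movies from that interval, and treat each chamber as one replicate.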